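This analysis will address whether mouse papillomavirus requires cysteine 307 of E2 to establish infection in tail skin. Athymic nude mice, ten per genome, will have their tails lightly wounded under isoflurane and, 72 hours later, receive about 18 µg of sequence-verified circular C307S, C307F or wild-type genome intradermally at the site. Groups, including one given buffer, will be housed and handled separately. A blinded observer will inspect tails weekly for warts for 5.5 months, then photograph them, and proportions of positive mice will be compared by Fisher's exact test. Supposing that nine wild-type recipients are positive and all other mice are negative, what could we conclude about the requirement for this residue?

Let's follow a genome into the tail. It arrives as naked DNA in healing skin, where most copies are degraded and a few reach basal keratinocyte nuclei. There it needs E2 to help E1 start replication, regulate transcription and keep copies in dividing cells. If those jobs fail, it is diluted and shed as the skin renews. Nine positive wild-type mice tell us that delivery works, and the mutants face the same journey.

Could a mutant settle in without making a wart? That is possible, and inspection would miss it. However, our genome is in a highly permissive site, with no effective T-cell response to hold it down, and it has 5.5 months to expand. A modestly slowed virus should give us late or small warts in some animals. To stay invisible in every mouse, it would have to be severely impaired. Since the substitutions affect a protein needed for replication and maintenance, failure to sustain the genome is likelier than an established but silent infection.

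Could we simply have been unlucky? Nine of ten against zero of ten gives a two-sided P of about 0.0001 for each mutant, although rare warts remain possible.

We can conclude that cysteine 307 is required for efficient establishment of wart-forming infection in this model, with even serine unable to substitute. The result does not identify which E2 function fails or exclude trace persistence. If we wanted to claim complete absence of infection, we would need to test the sites for spliced viral transcripts, since leftover inoculum could confound DNA PCR.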